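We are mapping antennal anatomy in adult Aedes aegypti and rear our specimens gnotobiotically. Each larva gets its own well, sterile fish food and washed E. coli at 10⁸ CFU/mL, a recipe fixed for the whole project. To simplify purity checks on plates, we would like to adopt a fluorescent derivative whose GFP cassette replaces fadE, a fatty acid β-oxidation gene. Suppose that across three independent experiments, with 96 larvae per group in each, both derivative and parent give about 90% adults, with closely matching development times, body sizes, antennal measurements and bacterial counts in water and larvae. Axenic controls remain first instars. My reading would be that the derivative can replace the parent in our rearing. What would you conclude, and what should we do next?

The place this swap could matter is the deleted gene, so consider what the bacteria encounter. They are grown, washed and put into a well with fish food, which contains fat. Without fadE they are impaired in using fatty acids, and might persist less well. However, the food also supplies amino acids and other carbon sources, and your counts in the water match the parent's.

Next they are eaten. Aedes larvae are known to depend on living microbes under ordinary rearing conditions, partly for vitamins such as riboflavin, so a metabolic mutant could reach the gut and still fail to support growth. Yet counts in larvae, development times and adult yield all match. With 288 larvae per strain, the yields are compared to within roughly five percentage points, and the result held three times. Could the food or a contaminant be doing the work instead? Your axenic larvae remain first instars, which argues strongly against both.

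The larva then carries its reserves through pupation, when the adult antenna takes shape. Altered lipid nutrition could change proportions without killing anything, so survival alone would not have settled the matter. But you measured body size and the antennae themselves, and both agree. GFP stays a bacterial protein, largely confined to the gut and water, with no plausible route to labeling antennal tissue.

A generous inoculum or this particular diet might conceal a defect that would appear under leaner conditions. That would matter if you were claiming that fadE is irrelevant to mosquitoes. Your recipe is fixed, though, and you tested exactly the conditions you will use.

Last, the bacteria reach your purity plates. Because the cassette replaces a chromosomal gene, it should be inherited without antibiotic selection, so the plasmid loss that can make a strain resemble its own contaminant is not a concern.

I agree with your reading, with high confidence for this rearing system, and see no further experiment worth doing first. Switch to the fluorescent derivative and carry on with the antennal mapping.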